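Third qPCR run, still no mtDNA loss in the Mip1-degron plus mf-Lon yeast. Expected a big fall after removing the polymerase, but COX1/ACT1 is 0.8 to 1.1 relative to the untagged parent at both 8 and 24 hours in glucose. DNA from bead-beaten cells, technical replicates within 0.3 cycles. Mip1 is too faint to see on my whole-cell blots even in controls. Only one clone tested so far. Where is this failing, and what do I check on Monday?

Most likely Mip1 is not depleted enough, since a little polymerase can maintain mtDNA. Check your medium first. In ade2 yeast, mf-Lon degrades tagged proteins only once adenine runs low, so adenine-rich medium can block depletion even overnight. Whether this holds in ADE2 strains is uncertain. Your replicates are tight enough to see a large fall.

- On Monday, start three more clones, sequence through the degron and stop codon, and check by PCR that no untagged MIP1 remains.
- Grow under selection for 16 to 18 hours in synthetic medium with 19 mg/L adenine, without diluting back. Confirm protease activity with a mitochondrial degron-GFP reporter.
- Repeat the qPCR and score petites against a protease-only control. Loss also requires dilution by growth, so if needed, passage for 15 to 20 generations, letting each culture exhaust its adenine.
- Include rho-zero DNA to confirm that COX1 signal disappears.
- Blot isolated mitochondria, with and without protease, to make Mip1 detectable.

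If the reporter disappears but Mip1 persists, increase mf-Lon expression or add a repressible MIP1 promoter.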